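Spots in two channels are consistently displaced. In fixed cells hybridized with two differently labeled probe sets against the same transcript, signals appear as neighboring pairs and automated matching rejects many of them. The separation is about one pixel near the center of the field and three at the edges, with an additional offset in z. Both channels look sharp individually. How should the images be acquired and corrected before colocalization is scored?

This pattern is almost certainly chromatic aberration. A magnification difference between colors makes the separation grow toward the edges, a focal difference produces the z offset, and filter or camera alignment probably contributes the central shift. Measure it with beads and correct it in three dimensions, since a single translation will leave the edges mismatched.

Prepare sparse 100 nm multicolor beads on a #1.5 coverslip in your sample mounting medium. Image them each session with the same objective, filters, zoom and camera settings as the cells, collecting a few hundred positions across the whole field. Use roughly 100 nm pixels and 200 nm z steps with a 1.4 NA objective, and extend the stacks beyond both focal planes. Acquire both colors at each plane, preferably through one multiband dichroic, and check single-label samples for bleed-through.

Localize the beads in each channel by 3D Gaussian fitting, then fit an affine transform that includes the z shift. Move to a second-order polynomial only if the residuals still show a spatial pattern. Test on beads excluded from the fit, aiming for errors below about 30 to 50 nm laterally and 100 nm axially. Apply the transform to spot coordinates, because resampling images alters spot shapes and intensities.

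If the beads align but the cells retain a z offset that changes with depth, suspect refractive index mismatch and match the mountant and immersion medium more closely. Your dual-labeled transcripts can also serve as calibration points, which could rescue existing images. Pair bright, isolated spots with a generous radius, fit robustly, and validate on separate cells.

Finally, score one-to-one matches in 3D, with a cutoff chosen from the corrected pair distances, often around 300 nm laterally and 500 nm axially. Report the matched fraction in both directions and estimate chance matches by shifting one channel a couple of microns within the cell. Matching should now be equally good at the center and edges.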